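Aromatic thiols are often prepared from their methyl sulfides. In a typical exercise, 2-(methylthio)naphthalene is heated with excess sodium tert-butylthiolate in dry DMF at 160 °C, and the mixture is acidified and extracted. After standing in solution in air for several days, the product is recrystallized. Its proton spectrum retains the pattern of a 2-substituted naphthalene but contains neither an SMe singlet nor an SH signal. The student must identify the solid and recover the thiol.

A missing SH signal is normally read as disulfide formation, although it says nothing about how many sulfurs remain. That gap matters for 2,2′-bis(methylthio)biaryls, which hot thiolate can convert to dibenzothiophenes with the loss of one sulfur. The present substrate has a single methylthio group and no biaryl bond, so the normal reading stands. Assign the solid as di(2-naphthyl) disulfide. Reduce it with sodium borohydride, acidify carefully, and extract under nitrogen. The return of an exchangeable SH singlet confirms that the thiol has been recovered.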